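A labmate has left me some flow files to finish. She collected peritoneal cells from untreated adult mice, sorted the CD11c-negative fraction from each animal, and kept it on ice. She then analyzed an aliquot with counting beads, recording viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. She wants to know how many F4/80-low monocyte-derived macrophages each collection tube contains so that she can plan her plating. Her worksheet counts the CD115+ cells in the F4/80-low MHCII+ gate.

Her worksheet uses CD115 to identify macrophages, so I should think about when that fails. In whole resting lavage, the F4/80-low MHCII+ gate includes cells with both CD115 and CD11c. Some are monocyte-derived macrophages and others appear to be conventional dendritic cells. Calling them all macrophages inflates the count, and it takes intracellular RELMα to divide them.

These tubes, however, hold the CD11c-negative fraction. The mixed subset went elsewhere during the sort. The CD115+ CD11c− cells that remain depend on CCR2 for replenishment and count as macrophages whether or not they contain RELMα. An extra stain would change no assignment, so her worksheet is right and I will follow it.

1. I will gate live CD45+ singlets and exclude cells positive for CD3, CD19, Ly6G or Siglec-F. This removes lymphocytes and granulocytes, including the many B cells that would otherwise crowd an MHCII gate.
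2. I will look at CD11c as the ordinary purity check that follows any sort.
3. I will set aside F4/80-high resident macrophages and Ly6C+ MHCII− monocytes, since she asked for neither.
4. Within the F4/80-low MHCII+ gate, I will count the CD115+ cells as macrophages. She kept the samples cold, which helps preserve that marker.
5. I will list any CD115− remainder separately, because it could reflect marker loss or contaminating cells.
6. I will divide macrophage events by bead events and multiply by the number of beads added to get macrophages in the aliquot. Multiplying by the collection volume divided by the aliquot volume then gives macrophages per tube.

I will send her one number for each tube, labeled as CD11c-negative F4/80-low macrophages recovered after sorting. That is the quantity she needs for plating, and the existing files are enough to provide it.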